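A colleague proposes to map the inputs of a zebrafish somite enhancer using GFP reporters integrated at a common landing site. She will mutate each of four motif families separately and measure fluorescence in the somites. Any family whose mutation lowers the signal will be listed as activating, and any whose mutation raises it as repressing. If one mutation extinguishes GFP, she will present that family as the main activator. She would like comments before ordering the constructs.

A quick result from this design could name a main activator that really restrains a repressor, and list the repressor as a minor activator. Those rules give that misleading picture for the even-skipped stripe 2+7 enhancer in Drosophila embryo reporters. Stripe 2 vanishes on mutation of predicted Caudal sites and fades slightly on mutation of Hunchback sites. It returns when the mutations are combined, because the Caudal-site sequences had been preventing Hunchback repression.

The fly result does not establish the same arrangement in fish, but her design cannot distinguish it from activation. She should cross off no candidate repressor merely because its single mutant changes little.

For any mutation that extinguishes GFP, she should add a construct that also lacks sites for a factor present in somites and repressive elsewhere. It belongs at the same landing site, read against the wild type and both singles. Recovery indicates blocked repression provided the second mutation alone does not brighten the reporter, since removing ordinary repression can also rescue.

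I recommend approving the order with these double mutants added.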